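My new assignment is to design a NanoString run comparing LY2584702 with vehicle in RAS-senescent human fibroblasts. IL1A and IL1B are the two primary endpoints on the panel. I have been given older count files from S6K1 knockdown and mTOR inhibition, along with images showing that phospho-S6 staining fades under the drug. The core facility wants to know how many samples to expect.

These counts and images arise from different outputs of S6K, which need not move together. Removing either kinase lowers cytokines while leaving phospho-S6 almost unchanged. LY2584702 does nearly the reverse, suppressing phospho-S6 with just a small dip in IL1A and IL1B. The reason is unsettled, but sizing my run from the old files would leave it underpowered on any instrument.

I will pencil in a 20% decrease, or 0.32 log2 units, and accept that nothing may show. It is a guess informed by one compound in one model, so I will pilot it. I will halve each pilot induction between drug and vehicle, then take s as the standard deviation of the paired differences in log2 normalized counts. About 9.5(s/0.32)² + 3 pairs gives 80% power at two-sided α = 0.025 per endpoint. An s of 0.35 would mean 15 pairs, or 30 samples, before adding Torin1 and double-knockdown controls. If we cannot afford that, I will aim for an interval that rules out a large decrease.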